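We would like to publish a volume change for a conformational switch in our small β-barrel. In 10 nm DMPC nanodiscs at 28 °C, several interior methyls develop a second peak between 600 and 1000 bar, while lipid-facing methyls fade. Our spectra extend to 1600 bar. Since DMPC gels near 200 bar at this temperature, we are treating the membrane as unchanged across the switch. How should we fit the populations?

Locate gelation in the protein sample before fitting, because it probably coincides with your switch. A disc this size holds only about four lipid shells around the barrel. Simulations indicate that the inner two remain disordered and the outer ones gel late. The delay can be 600–650 bar, similar to warming by 10 °C, so your fitted volume could include a large contribution from lipid packing.

1. Recalculate the midpoint as P ≈ s(T − Tm) + ΔP. With s = 60 bar/°C, Tm = 25 °C and ΔP = 600–650 bar, you get about 800 bar. Treat this as provisional, since the constants describe one protein, lipid and disc size.

2. Keep 28 °C, which centers that estimate in your range.

3. Acquire one-dimensional proton spectra of loaded and empty discs every 100 bar, allowing 15 minutes to settle. Find each sigmoidal inflection in acyl-chain intensity. Their separation is your actual offset. Lower the temperature if signals remain strong throughout, or raise it if they are weak from the outset.

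4. Repeat at 32 °C, where gelation should occur roughly 240 bar higher. Also run discs made with a low-melting unsaturated analog, which should show no inflection. Gradual fading alone is insufficient evidence.

5. Use the loaded curve to classify each spectrum as fluid, transitional, or gelled in the outer lipids. The probably fluid-like inner layer is an inference from scaffold-free simulations, which NMR's average over all lipids cannot confirm.

6. Overlay the methyl populations on that curve. Check whether each new peak gains what its partner loses before blaming relaxation. Gelation can both double interior peaks and broaden lipid-facing ones.

If the switch follows the lipid transition on warming and disappears in the unsaturated discs, report it as coupled to gelation. A fit of ln K against pressure, with slope −ΔV/RT, then gives only an apparent volume for protein and lipid together.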